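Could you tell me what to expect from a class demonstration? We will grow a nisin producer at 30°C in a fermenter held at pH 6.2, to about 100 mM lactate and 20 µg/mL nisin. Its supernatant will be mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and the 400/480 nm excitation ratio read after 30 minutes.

You are predicting a real sample from a pure compound's behaviour, which fails when other constituents obstruct the measurement. In testing newborn stool for alcohol markers, a solvent that suits clean standards also draws interfering matter off the cleanup cartridge.

The counterpart with pHluorin2 is lactate-rich supernatant at pH 4–4.5, which can dim the signal and obliterate both peaks despite the buffer. The ratio may then err either way, hence the practice of neutralizing and looking for a dip at 440 nm. But that trouble needs an acidic sample, and your fermenter delivers one already at assay pH.

Use it unadjusted. The wells will contain about 10 µg/mL nisin, enough to permeabilize Listeria fully. Expect both peaks to persist, and the ratio to fall well below that of sterile medium, close to the fully permeabilized control.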